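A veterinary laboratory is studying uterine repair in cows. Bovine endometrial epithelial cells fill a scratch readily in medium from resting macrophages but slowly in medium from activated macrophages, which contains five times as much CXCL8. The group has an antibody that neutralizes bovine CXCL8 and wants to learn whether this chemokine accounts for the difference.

**Would slow closure after complete blockade clear CXCL8?**

No. If normal levels support movement, removing it all could slow cells just as an excess does.

**How should the antibody be used?**

Titrate it in twofold steps on scratches in both media, alongside matched isotypes. Seek the smallest amount that restores closure to the resting isotype value while leaving resting-medium wells unaffected.

**What would suggest overshooting?**

Rescue would fade at higher doses while controls slowed and isotype did nothing. This behavior is unproven here, so also test graded recombinant CXCL8 in resting medium.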